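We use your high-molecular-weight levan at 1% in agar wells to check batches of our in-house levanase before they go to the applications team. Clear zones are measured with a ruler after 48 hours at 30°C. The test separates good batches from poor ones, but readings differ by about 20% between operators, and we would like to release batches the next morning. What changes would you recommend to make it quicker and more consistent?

I'd move batch release to a liquid reducing sugar assay with the same levan. It takes about an hour and removes the judgement of a diffuse zone edge, which is probably your main source of operator variation.

Mix 450 µL of prewarmed 1% levan in your usual buffer with 50 µL of diluted enzyme. After exactly 10 minutes at 30°C, add 500 µL of DNS reagent, boil for five minutes, cool and read at 540 nm against fructose standards. Run two dilutions in triplicate, checking that they give the same calculated activity, and subtract a blank with DNS added before the enzyme.

Report activity relative to a good batch frozen in single-use aliquots. To set the release limit, have two operators test about ten batches by both methods, including poor ones. If your application depends on reducing polymer size, check that by size-exclusion chromatography, since turbidity may not fall steadily with digestion.

If you prefer plates, try 0.5% levan, a measured 3 mm agar depth and identical punched wells, at 37°C if the enzyme tolerates it. Photograph against black at a fixed 18 hours and measure in ImageJ, with the reference on every plate. If yours is an endo-levanase, partial digestion can make the agar cloudier, so a good batch may show a turbid halo or a clear centre with a cloudy rim. Record clear and turbid diameters separately on a pilot plate, confirm digestion by TLC of agar plugs, and agree which edge everyone measures. Check that these earlier zones still separate your batches.

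Either way, reserve one levan lot and overlap it with the next, since turbidity and background can vary.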